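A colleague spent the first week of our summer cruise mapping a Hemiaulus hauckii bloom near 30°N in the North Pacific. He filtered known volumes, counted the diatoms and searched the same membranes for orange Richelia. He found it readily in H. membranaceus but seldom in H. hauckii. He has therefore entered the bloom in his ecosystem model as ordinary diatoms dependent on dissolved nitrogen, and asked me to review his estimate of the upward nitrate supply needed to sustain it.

The nitrate estimate depends on an absence he has not established. H. hauckii in these blooms can look vacant on a membrane although nearly all cells carry Richelia. The symbiont may shine the same red as the chloroplasts, and the filter interferes with seeing it. Finding orange trichomes in another species does not test for this.

I recommended gentle tows at the remaining stations, examined alive aboard. He should count cells from many chains on glass, flatten them just enough to separate their contents, and view them through optics that admit red fluorescence. Any trichome with a terminal heterocyst makes its host positive. Negatives require dispersed contents, and unreadable cells stay out of the denominator. Multiplying prevalence by heterocysts per positive host and by his bottle counts of hosts then gives heterocysts per litre, provided the ratios hold across depths.

Earlier stations should remain marked as unresolved. If symbionts prove common, the model cannot assume that dissolved nitrogen supports all the growth. How much fixation contributes will need its own rate measurement.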